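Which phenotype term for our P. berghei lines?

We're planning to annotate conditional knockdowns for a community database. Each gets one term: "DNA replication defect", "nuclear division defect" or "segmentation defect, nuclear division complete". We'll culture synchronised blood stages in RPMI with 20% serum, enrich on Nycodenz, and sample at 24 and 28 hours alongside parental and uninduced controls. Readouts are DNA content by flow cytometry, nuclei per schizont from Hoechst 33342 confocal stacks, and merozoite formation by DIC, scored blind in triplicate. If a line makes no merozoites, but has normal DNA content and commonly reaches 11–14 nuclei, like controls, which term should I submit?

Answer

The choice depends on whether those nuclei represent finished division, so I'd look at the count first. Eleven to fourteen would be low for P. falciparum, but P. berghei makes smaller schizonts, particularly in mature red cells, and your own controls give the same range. Normal DNA content argues against a replication defect, leaving two terms. What would you see if only the last nuclear division failed? Plasmodium mitosis is closed, so chromosome sets could separate into distinct Hoechst spots while remaining inside a shared envelope. You could count 11–14 spots in as few as six or seven nuclei. Because that division normally accompanies segmentation, a line without merozoites is at particular risk of this miscount.

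Both remaining terms fit your result, so I wouldn't submit either yet. Call the present measurement "Hoechst foci" and add a separate Giemsa count of nuclear bodies, which should roughly agree with it in segmented controls. A shortfall confined to the knockdown would favour "nuclear division defect". Neither stain shows the envelope itself, so image that before making a firm entry.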